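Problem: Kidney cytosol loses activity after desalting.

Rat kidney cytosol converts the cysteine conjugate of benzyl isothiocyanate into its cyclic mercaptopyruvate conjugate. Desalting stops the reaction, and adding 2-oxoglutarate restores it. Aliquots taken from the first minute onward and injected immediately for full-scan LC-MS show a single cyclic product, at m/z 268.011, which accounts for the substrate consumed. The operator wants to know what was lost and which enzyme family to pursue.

Likely cause: Desalting removed the keto acid acceptor of an aminotransferase.

This product can mislead when it is known only from purified material. A 4-amino analogue, 0.984 Da lighter and still carrying the cysteine nitrogen, can convert to it during solid-phase extraction or preparative HPLC. Finding that analogue would suggest oxidation of the amino group.

Here, however, short incubations were injected straight away. The scans would have shown the analogue at 267.027, yet the hydroxy compound is the only cyclic product and accounts for turnover. Together with the keto acid requirement, this supports the usual reading of transamination.

Action: Add 2-oxoglutarate to all assays of desalted material, and include pyridoxal phosphate in case the enzyme loses its cofactor during further handling. Choose an incubation time and protein concentration within the linear range. Run boiled-cytosol and no-acceptor blanks, and measure glutamate formation against a no-substrate blank. Then fractionate the cytosol, follow the activity, and identify the aminotransferases in the active fractions as candidates for expression.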